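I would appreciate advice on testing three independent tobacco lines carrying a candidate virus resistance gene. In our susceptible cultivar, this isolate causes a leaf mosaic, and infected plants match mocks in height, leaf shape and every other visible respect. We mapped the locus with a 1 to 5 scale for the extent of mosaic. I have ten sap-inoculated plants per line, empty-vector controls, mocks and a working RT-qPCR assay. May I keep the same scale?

Keep it. Reusing a mapping scale causes trouble when it folds several symptoms into one grade, because a symptom that the gene leaves untouched can hide improvement in another. Mosaic is the only symptom in your plants and the only thing your scale measures, so any visible protection will register directly.

Have someone code the pots, and grade the plants against mocks of their own line on several dates as disease develops in the controls. Compare each line with the empty-vector plants by a Mann–Whitney test, correcting for the number of lines and dates tested.

Sample young leaves of matching age for RT-qPCR, and express the effect as control load divided by line load. If independent lines show less mosaic and less virus, and do so again in a fresh experiment, the gene confers resistance, even if some mosaic remains. Less mosaic with an unchanged load points to tolerance. Should neither change, verify that the construct yields the right splice isoform and detectable protein before ruling out the gene.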